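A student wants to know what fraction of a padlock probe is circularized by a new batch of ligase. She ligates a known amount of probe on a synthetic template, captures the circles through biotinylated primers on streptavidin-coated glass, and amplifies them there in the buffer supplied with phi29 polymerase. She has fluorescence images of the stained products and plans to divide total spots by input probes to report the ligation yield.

**1. Will her calculation give the ligation yield?**

No, because it assumes one spot per circle. In ordinary buffer, products spread over this glass as faint, irregular shapes with several intensity peaks. Many are missed and others are split, so she could blame the ligase for poor detection.

**2. What should she change first?**

She should repeat the amplification on freshly captured circles with 15% PEG 4000, using 15 µl of 50% stock per 50 µl reaction, for two hours at 37 °C. This gives about one bright, round spot per captured circle. Compaction oligonucleotides give far fewer. The optimum is established for only one slide type, so on another she should compare count, brightness and roundness at 0, 10, 15 and 20%.

**3. How does she then obtain the yield?**

She multiplies mean spots per field by well area over field area. Only about half the circles are captured, so she measures that fraction as (input − unbound)/input by digital PCR across the ligation junction. The yield is total spots/(capture fraction × input probes).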